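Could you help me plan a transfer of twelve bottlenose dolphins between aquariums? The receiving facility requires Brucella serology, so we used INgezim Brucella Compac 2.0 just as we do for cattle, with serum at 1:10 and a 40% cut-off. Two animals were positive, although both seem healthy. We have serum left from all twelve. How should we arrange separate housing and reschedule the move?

Your dolphins were tested at a cattle dilution, where several percent of unexposed dolphins read positive, probably through nonspecific blocking. Before rescheduling, retest all twelve at 1:20, using 5 µL serum plus 95 µL diluent and the same 40% cut-off. Avoid 1:40, which can miss infected animals. Support for 1:20 is still limited, so run known-negative and culture-confirmed dolphin sera in twofold steps from 1:5 to 1:40, checking that it clears the negatives and retains the positives. Base housing decisions on the retest, and follow up remaining positives with culture and PCR.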